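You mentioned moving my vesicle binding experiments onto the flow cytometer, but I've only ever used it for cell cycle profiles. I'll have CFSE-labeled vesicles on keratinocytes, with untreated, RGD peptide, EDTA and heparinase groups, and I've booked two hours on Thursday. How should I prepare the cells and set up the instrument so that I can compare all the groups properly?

I'd bind the vesicles to cells in suspension at 4 °C, which limits uptake, and compare median CFSE fluorescence at identical settings. Detach with Accutase, since trypsin can strip integrins and proteoglycans, allow 30 minutes of recovery in medium, and split one pool into about 200,000 cells per tube, in triplicate.

Use HEPES-buffered saline with 0.5% BSA, calcium and magnesium, and start with these pretreatments:

- Give RGD peptide at 100 to 500 µM for 30 minutes, ideally alongside an RGE control.
- Use EDTA at 2 to 5 mM for 15 minutes, omitting calcium and magnesium.
- Digest with heparinase for an hour at 37 °C at the supplier's recommended dose, keeping the other groups warm equally long.

Chill, then add equal vesicle doses for an hour in the dark, keeping RGD and EDTA present because their effects reverse. Wash twice, resuspend in 300 µL, strain and keep on ice. Bring unstained cells, single-color controls and cells given a dye-only preparation that went through your vesicle cleanup.

At the instrument, a few things differ from cell cycle work:

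- Read CFSE in the FITC channel (488 nm laser, roughly 530/30 filter) on a log or biexponential scale.
- Run the cells unfixed, gating on scatter, then singlets, then live cells using DAPI or a far-red viability dye.
- Set the voltage so that unstained cells sit above noise and untreated cells with vesicles stay at least fivefold below the top of the scale. Heparinase can lower binding, but may instead raise it if heparan sulfate acts as a barrier. The direction is uncertain for keratinocytes, so preview a heparinase tube, then leave the voltage alone.
- Collect 10,000 live singlets per tube, interleaving groups so that dissociation doesn't bias the last one.

Subtract the dye-only median and express each group as a percentage of untreated, eventually across three independent experiments.

Two hours is ample if you arrive with finished samples and allow 30 minutes for setup. Try to borrow ten minutes before Thursday to test two or three vesicle doses, because surface-bound CFSE can be dim. If it barely shifts, 37 °C gives more signal but includes uptake.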